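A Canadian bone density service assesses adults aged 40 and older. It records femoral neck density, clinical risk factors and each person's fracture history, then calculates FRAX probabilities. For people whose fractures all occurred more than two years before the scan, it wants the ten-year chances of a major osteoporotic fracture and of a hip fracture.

Fracture histories vary in site and number, but FRAX compresses them into yes or no. Otherwise identical people with different positive histories therefore receive the same prediction, p. Any extra fragility that density fails to capture goes uncounted.

For a history group, define R as observed ten-year cumulative incidence, with death as a competing risk, divided by mean p. Multiplying each prediction by R makes the group's mean match its incidence, so adjusted risk is R × p.

Count clinical low-trauma fractures outside the skull, neck, hands, ankles and feet. With two or more, use R = 1.3 for major fracture and 1.7 for hip. With one clinical vertebral fracture, use 1.3 and 1.0. Otherwise, including a lone hip fracture, use 1.0 for both. Choose only the first matching pair, then apply thresholds.

These values are only internally validated. To derive local ones, estimate R in a random two-thirds of your cohort, retain ratios whose confidence intervals exclude one, and confirm that adjusted ratios approach one in the remainder.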